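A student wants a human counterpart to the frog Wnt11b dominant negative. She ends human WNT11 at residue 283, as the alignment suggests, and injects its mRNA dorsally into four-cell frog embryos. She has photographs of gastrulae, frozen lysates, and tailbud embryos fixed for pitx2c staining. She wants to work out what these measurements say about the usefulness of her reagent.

Begin with what produces a phenotype. As a rough model below saturation, inhibition scales with dose × protein accumulated per unit dose × inhibitory activity per molecule.

Alignment fixes neither of the last two factors. Each can depend on the endpoint and the surrounding protein, so matching a cysteine need not match potency. Indeed, ending 12 residues earlier helps human WNT11 but hurts frog Wnt11b. It follows that the endpoint must be varied experimentally. She should compare 283, 271 and affordable neighbors, with no extra terminal residues.

Equal mRNA injections into siblings hold the first factor constant. Full-length ligand and the frog inhibitor provide references.

A shared-epitope blot estimates the second:

Relative abundance = (candidate band / its loading control) / (full-length band / its loading control).

The third requires a readout with direction. Gastrulation fails with either too much or too little signaling, whereas pitx2c tends toward bilateral with excess and absent with inhibition.

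She should therefore select for good accumulation together with absent pitx2c. Residue 271 is the favorite, although too few endpoints have been tested to call it optimal.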